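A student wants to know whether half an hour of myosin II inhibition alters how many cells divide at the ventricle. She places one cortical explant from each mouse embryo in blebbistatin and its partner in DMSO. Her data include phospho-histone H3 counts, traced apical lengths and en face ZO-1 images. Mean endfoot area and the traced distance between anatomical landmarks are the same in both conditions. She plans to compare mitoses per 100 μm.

**Question 1. What is the standard analysis, and when does it fail?**

One divides mitoses by apical length and compares groups, which misleads if treatment alters the length itself. Nocodazole, for instance, can spread the surface enough to lower density by about a fifth. Treated values must then be multiplied by the treated/control length ratio.

**Question 2. Does her experiment need that adjustment?**

It does not. Equal landmark distances show no relative stretching along the section, and equal endfoot areas exclude hidden spreading across it. Such shape responses are not uniform from lab to lab, so anyone repeating her work should check the same two measurements.

**Question 3. How should she proceed, and what can she conclude?**

She should follow her plan, computing 100 × count / traced length in μm for each explant. She then takes the blebbistatin-minus-DMSO difference within each embryo and reports the mean with its confidence interval. A clear difference indicates a real change in apical mitotic number. Deciding whether arrival or mitotic duration changed would take time-lapse imaging.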